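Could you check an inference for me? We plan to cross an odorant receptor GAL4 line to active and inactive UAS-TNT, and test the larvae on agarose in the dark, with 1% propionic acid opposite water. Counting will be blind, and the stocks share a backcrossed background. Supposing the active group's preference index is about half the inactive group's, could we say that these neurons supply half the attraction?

That inference assumes that a construct does nothing until it is switched on. If merely carrying it changes the readout, and only the experimental animals carry it, the change gets credited to the cells you targeted.

Only your silenced larvae carry active UAS-TNT, and that strain appears able to lower attraction at this dose without GAL4, even after backcrossing. The reason is unsettled, with leak and insertion effects both plausible, and the inactive line can't be trusted to reproduce either. Your missing half could therefore overstate the neurons' contribution, or have nothing to do with them. You could report only that two genotypes differ.

To say more, add each TNT line crossed to the background strain. Find the lowest concentration at which all three controls are robustly and equally attracted, trying 5% among others, and commit to it. Run the four genotypes side by side, and require silenced larvae to differ from both the driverless active group and the driven inactive group. The neurons' effect is the active-minus-inactive difference with the driver, less the same difference without it.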